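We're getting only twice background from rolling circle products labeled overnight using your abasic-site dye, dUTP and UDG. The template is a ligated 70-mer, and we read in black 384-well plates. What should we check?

First find out whether the background is high or the signal is low. My first suspect is too little closed circle, but one plate should narrow it down. Run buffer alone, dye in buffer, the complete reaction, and reactions lacking ligase, phi29 or UDG. Check DNA yield in parallel reactions without the abasic-site dye, using SYBR Gold.

1. If there's little DNA, check the circle. The 70-mer needs a 5′ phosphate, and T4 ligase needs fresh ATP and a splint that leaves no gap. Confirm that a band survives exonucleases I and III on a denaturing gel. If it does, try fresh phi29 and DTT at 30 °C, with about 10 nM circle and a primer protected by two 3′ phosphorothioates.

2. If there's plenty of DNA but omitting UDG changes little, labeling is failing. Try fresh UDG and replace 0, 0.5, 1, 2, 10 and 50% of the dTTP with dUTP. High fractions light up sooner, but around 1% can be brighter overnight, possibly because the dyes are less crowded. The optimum may differ for your circle, so compare at your final read time. Check that your circle contains enough adenines, since they direct uracil incorporation.

3. If dye alone is nearly as bright as your negative control, free dye dominates the background. Titrate it, starting around 1 to 25 µM, and choose the best signal-to-blank ratio.

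4. If the no-ligase control is much brighter than the no-phi29 control, you have nonspecific amplification, which overnight runs encourage. Use exonuclease-treated, purified circles and clean reagents, and read at two to four hours.

5. If buffer alone reads nearly as high as your samples, check the wavelengths, gain and read height. Use at least 20 µL per well, spin out bubbles and seal with optical film.

Read that plate every ten minutes if you can, because the best ratio may come well before morning. If the one-pot reaction stays weak, amplify first, then add UDG and dye. A uracil-containing oligo treated with UDG makes a useful positive control, since it tests labeling independently of ligation and amplification.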